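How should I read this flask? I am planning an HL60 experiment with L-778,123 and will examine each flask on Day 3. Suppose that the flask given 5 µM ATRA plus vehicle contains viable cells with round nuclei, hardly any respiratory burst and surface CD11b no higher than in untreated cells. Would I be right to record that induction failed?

Yes, record it as failed induction. Those three signs become misleading when ATRA-treated HL60 cells are continuously exposed to L-778,123, which suppresses them despite strong induction of granulocytic mRNAs. Your flask gets only ATRA and vehicle, so the inhibitor cannot be responsible and the ordinary interpretation holds.

This flask is also your positive control, and without it you cannot judge what the drug does in the others. Prepare fresh ATRA, protect it from light, check the seeding density and the condition of your cell stock, and repeat the induction.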